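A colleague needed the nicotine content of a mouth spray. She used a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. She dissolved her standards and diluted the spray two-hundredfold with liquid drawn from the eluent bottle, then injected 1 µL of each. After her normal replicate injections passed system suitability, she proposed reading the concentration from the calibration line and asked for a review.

Her plan is sound. Retention by dilute hexafluorophosphate becomes a concern when the sample arrives in a mismatched solvent such as methanol, since even a microliter can then give misshapen peaks that differ between runs. Her standards and spray were made up in the eluent itself, so each injection carries essentially the same salt and organic content as the column already holds. She has no reason to add salt or shrink the injection. She should fit area against concentration, read off the diluted sample, multiply by 200 and report the result.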